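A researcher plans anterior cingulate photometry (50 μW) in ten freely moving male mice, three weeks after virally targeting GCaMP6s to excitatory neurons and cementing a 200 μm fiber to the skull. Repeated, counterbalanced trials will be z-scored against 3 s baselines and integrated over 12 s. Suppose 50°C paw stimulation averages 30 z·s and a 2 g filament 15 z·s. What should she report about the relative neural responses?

Let's imagine that the heat response turns out not to be larger, and work out how we were fooled. Counterbalancing wouldn't expose movement artefacts, because flinching follows the stimulus in any order, and no reference channel is described. To explain the difference, movement would have to add an average of 1.25 baseline standard deviations over twelve seconds, in the same direction across mice. With the fiber cemented to the skull, cable bends and tissue shifts tend to produce brief deflections whose sign varies between trials and implants. Increased blood volume lasts longer, but usually dims green fluorescence. Some contamination is plausible, but it is unlikely to supply the whole difference. Smooth rises with slow GCaMP6s decays would support that judgement, and a 405–415 nm reference would test it directly.

Could the denominator have fooled us? A three-second baseline gives a noisy standard deviation, but it would have to be systematically halved before heat trials to create this result. With counterbalanced trials through the same fiber, we have little reason to expect that, and the unscaled ΔF/F would show it.

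That leaves what we mean by larger. An integral combines height and duration, and heat can outlast a filament touch. GCaMP6s also pools calcium signals across cells and processes without counting spikes linearly. These effects could readily change the numerical ratio between fluorescence and firing, while leaving the integrated calcium comparison valid.

She should report that 50°C stimulation evoked about twice the integrated, baseline-normalised calcium signal of the 2 g filament in anterior cingulate excitatory neurons, 30 versus 15 z·s. We would show the paired mouse values and time courses, and read this as a larger population response to that particular heat stimulus, without translating it into twice the firing or a general preference for heat.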